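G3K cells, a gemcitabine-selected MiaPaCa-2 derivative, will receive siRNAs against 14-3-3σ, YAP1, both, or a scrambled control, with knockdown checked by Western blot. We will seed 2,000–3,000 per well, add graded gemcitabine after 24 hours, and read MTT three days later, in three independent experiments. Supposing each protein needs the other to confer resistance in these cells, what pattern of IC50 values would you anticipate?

Mutual dependence means that removing either protein disables the same protective mechanism, leaving little for the second knockdown to remove.

Incomplete depletion could blur this. If each siRNA left roughly 20% of its target, the double knockdown might reduce joint activity from 20% to 4%. If resistance tracks that activity, the extra loss is small beside the initial 80%, although it could still lower the IC50 noticeably. Total siRNA should be matched and depletion comparable between single and double treatments.

Timing is less concerning. Silencing usually lasts roughly four to six days, covering the important period of drug exposure. With doubling times of roughly 24 to 36 hours, 2,500 cells become at most 15,000 to 40,000, approaching confluence in a 96-well plate only at the end. That might compress the MTT signal slightly but should not change the ranking.

The expected pattern is therefore the highest IC50 with scrambled siRNA, similarly reduced values with either single knockdown, and about the same or a slightly lower value with both, each normalised to its own drug-free wells. The two fold reductions should not multiply. None need reach parental MiaPaCa-2 sensitivity, because other selected resistance mechanisms may remain.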